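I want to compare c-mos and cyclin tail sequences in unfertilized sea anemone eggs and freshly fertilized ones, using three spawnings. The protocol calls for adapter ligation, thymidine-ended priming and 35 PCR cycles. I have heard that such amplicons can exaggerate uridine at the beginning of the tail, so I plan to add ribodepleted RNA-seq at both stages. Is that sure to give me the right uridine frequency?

No, though it will expose a large disagreement that extra amplicon reads cannot. These amplicons put uridine roughly level with adenosine at position one, most likely an overestimate, while RNA-seq gives about tenfold less. Yet RNA-seq can itself differ sharply from direct RNA sequencing, and both might undersample short-tailed molecules carrying real uridine.

For each transcript and stage, gather a few dozen junction-spanning reads, verify the boundary against the genome and calculate the fraction of tails starting with uridine. Add the libraries, and claim a fertilization effect only if both methods show it.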